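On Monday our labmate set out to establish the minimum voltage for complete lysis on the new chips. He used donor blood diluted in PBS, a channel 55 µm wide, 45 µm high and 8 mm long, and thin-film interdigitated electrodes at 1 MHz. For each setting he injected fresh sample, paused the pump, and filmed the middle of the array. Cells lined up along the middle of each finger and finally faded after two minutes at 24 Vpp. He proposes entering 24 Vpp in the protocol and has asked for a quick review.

The cells lined up along the finger centres while the pump was paused, which is the signature of negative dielectrophoresis. It pushed them from the edges into weak fields where they could survive. Their eventual fading may reflect heating, since red cells rupture near 55 °C. Flowing cells cross edge after edge and may lyse well below 24 Vpp.

He should repeat the search without pausing. A rate of 13 µL/hr gives roughly 1.5 mm/s and a transit of about 5.5 seconds. Once intact cells are exiting steadily, he should apply his highest voltage, allow several transits, and compare the two ends on film. Lysis is complete when the inlet stays busy, the outlet has no moving cells, and nothing gathers between them. Cells should return when the power is cut.

After cooling the chip each time, he should drop about 1 V until survivors pass, then repeat at other speeds. Runs with outlet temperatures nearing 50 °C must be discarded. The protocol should list each minimum, confirmed by an effluent count, beside its speed and geometry.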